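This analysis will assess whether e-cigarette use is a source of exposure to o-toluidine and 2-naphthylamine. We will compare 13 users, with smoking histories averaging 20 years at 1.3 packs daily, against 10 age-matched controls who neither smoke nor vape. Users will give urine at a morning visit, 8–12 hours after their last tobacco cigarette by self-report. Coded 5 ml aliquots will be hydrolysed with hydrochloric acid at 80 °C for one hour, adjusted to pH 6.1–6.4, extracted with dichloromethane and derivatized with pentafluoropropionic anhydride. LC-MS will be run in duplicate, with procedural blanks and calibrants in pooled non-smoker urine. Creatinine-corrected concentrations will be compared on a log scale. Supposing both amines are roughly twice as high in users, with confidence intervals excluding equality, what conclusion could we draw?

Let's start with the clock. Our users last smoked 8–12 hours before sampling, which is just a night's sleep, so they may well be smoking daily as well as vaping. The controls do neither.

Could decades of earlier smoking be leaking out? These amines are metabolised and largely excreted within a day or two, with no substantial tissue store. Haemoglobin adducts last about four months but hold only a tiny fraction of the dose, so we can dismiss that source.

Yesterday's cigarettes are another matter. Each delivers roughly 50–100 ng of o-toluidine and 5–10 ng of 2-naphthylamine, so ten supply around 500–1,000 ng and 50–100 ng. Only part emerges as the parent amine or conjugates our acid releases, but nonsmoker excretion is only of the order of 100 ng and 10 ng daily. With half-lives of roughly 4–8 hours, our gap leaves about an eighth to a half of the bedtime burden, and morning urine may include what was excreted overnight. Smoking alone could therefore plausibly give a doubling. Blanks, duplicates and creatinine correction cannot separate it from vaping.

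We could conclude that these users have higher exposure than the controls, but not that e-cigarettes are the source, since we could see the same result with amine-free aerosol. To test that, we need exclusive vapers, ideally tobacco-free for a couple of months, verified by exhaled carbon monoxide and urinary NNAL or the acrylonitrile metabolite CEMA. Cotinine won't distinguish the products. We should also assay their liquids and aerosols directly.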